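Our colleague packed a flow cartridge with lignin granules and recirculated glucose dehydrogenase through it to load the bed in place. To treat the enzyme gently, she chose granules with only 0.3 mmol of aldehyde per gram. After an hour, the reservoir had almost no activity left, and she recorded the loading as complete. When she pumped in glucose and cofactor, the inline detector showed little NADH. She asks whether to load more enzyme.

I would change the packing first. Sparse aldehydes protect enzymes on inert supports, but lignin adsorbs protein itself. Light modification probably leaves hydrophobic patches that do more harm than additional covalent bonds would. The reservoir empties whether the captured enzyme survives or not.

She should pack a cartridge with granules bearing about 1.5 mmol/g of aldehyde and run it beside a fresh one of the original grade, offering each 5 mg of protein per gram for the same time. After washing, she should compare activity per gram at equal flow and low conversion.

A third cartridge should hold the original granules, reduced with sodium borohydride and rinsed before loading. If it still captures enzyme without aldehydes, noncovalent adsorption is at work. That finding, together with thorough binding and weak activity, would justify covering the lignin with a hydrophilic layer such as polyethyleneimine.

The evidence for denser aldehydes is narrow, so her own comparison should decide. Even improved packing will probably retain only a small share of the soluble activity.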